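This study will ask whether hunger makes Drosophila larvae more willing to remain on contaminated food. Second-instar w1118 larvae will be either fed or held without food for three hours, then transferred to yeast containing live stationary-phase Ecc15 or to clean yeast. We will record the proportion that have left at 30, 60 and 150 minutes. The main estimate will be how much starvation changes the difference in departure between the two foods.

Both groups will be tested on LB agar, whatever surface is used for the fast. Larvae rapidly leave Ecc15 yeast on LB or apple agar but stay on plain agar, where fed animals would show no escape for hunger to reduce.

We will mix 100 µL of cells, resuspended in PBS at OD600 200, into 0.5 g of yeast and use 100 µL patches. A pilot will run contaminated and clean yeast on LB and plain agar together for 2.5 hours. On LB, more than 80% of fed larvae should leave the contaminated patch, while those on clean yeast stay.

Why should the plate matter when the food is the same? Probably the stationary-phase cells must restart their metabolism to make aversive cues, and yeast paste alone feeds them too poorly. A direct effect of the plate on the larvae has not been excluded, but both explanations call for the same nutrient surface in every group.

We will estimate the starvation effect from LB plates only, and if fed larvae fail to leave, we will check the dose and repeat the run.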